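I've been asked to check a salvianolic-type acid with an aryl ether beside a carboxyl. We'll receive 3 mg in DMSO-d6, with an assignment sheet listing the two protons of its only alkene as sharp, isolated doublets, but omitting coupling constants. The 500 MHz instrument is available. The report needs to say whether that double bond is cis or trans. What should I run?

This is the sort of molecule whose spectrum can look complete when it isn't. Aromatic and oxymethine lines may broaden out of view, perhaps through exchange between conformations. That misleads anyone who argues from the number of signals, since a ring with a hidden proton seems to bear another substituent.

My answer, however, comes from the spacing within two visible, assigned signals. A proton could be invisible elsewhere without changing that spacing, so recovering it would add nothing to this report.

I'll take an ordinary room-temperature proton spectrum of the solution as supplied, and check that both doublets have the same splitting. About 16 Hz will mean trans, and about 12 Hz will mean cis.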